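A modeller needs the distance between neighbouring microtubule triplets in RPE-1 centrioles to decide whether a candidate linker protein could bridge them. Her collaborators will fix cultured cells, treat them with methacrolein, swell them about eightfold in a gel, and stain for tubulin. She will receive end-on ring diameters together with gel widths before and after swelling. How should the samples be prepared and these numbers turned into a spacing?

Anchor for just 7–10 minutes in 0.1% methacrolein at 37 °C, and verify centriole expansion before calculating any spacing. The reason follows from how the image arises.

A ring of native diameter d expands by a local factor L, giving a measured diameter D = Ld. Dividing by the gel factor G returns d × L/G. Nine evenly placed triplets have a centre spacing s = d × sin(20°), so:

estimated spacing = true spacing × L/G.

The estimate is correct only when L equals G, which gel width alone cannot establish. Methacrolein attaches proteins to the gel, and too little exposure reduces L. Too much also reduces it, probably through overfixation. Expect rings about 15% smaller after 20 minutes and a third smaller after three hours. In the latter case L/G is roughly 5/8, and a linker that is much too short could appear to fit.

These steps bring L close to G.

1. Time the anchoring as a separate step, remove the solution promptly, and wash three times in PBS for 5 minutes each.
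2. Polymerize for 1 hour at 37 °C in PBS with 12% dimethylacrylamide, 34% sodium acrylate, 10% acrylamide, 0.0001% bisacrylamide, 1% NaCl, and 0.15% each of APS and TEMED.
3. Denature for 1.5 hours at 85 °C in 200 mM SDS, 200 mM NaCl, and 50 mM Tris, pH 6.8.
4. Wash, expand, stain, re-expand, and measure G.
5. Average D over about 20 end-on control centrioles at a consistent position along their length. Calculate L using an independent native diameter for the same marker. Confirm continuous staining and preserved diameter ratios between concentric structures.
6. If L differs from G, compare 3, 7, 10, and 20 minutes of anchoring, then tune denaturation.
7. Once they agree, report s = (D/G) × sin(20°).

Support for this window is limited, so repeat the calibration whenever the target, fixative, or acrylate batch changes.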